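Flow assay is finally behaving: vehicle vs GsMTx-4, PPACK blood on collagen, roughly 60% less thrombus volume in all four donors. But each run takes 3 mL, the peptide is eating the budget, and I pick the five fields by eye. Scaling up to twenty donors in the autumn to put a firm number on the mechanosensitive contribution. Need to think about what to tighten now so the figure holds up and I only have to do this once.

First I need to check what the 60% means. At 2.5 µM, GsMTx-4 can partly inhibit P2X1, which supports thrombus growth on collagen in whole blood, so comparing with vehicle can inflate my figure. Twenty donors won't fix that.

1. In Fura-2-loaded washed platelets with calcium and 0.32 U/mL apyrase, I'll test my peptide dose against 10 µM α,β-methylene ATP and confirm that 1 µM NF449 abolishes the response. Then I'll pilot four solvent-matched arms per donor under flow: vehicle (C), peptide (G), NF449 (N) and both (NG). If N matches C, I'll check for desensitised P2X1 or failed block.
2. Picking fields by eye has to stop. I'll use five fixed positions away from the inlet and walls, coded samples and one automated threshold, then see whether 60% survives.
3. A smaller channel should save peptide, even with two arms needing it. At 1,000/s, a 1 by 0.1 mm channel uses about 0.1 mL/min, so five minutes needs under 1 mL with short tubing. I'll validate it before autumn.
4. I'll buy single lots of peptide and collagen, freeze single-use peptide aliquots, fix incubation and perfusion times, randomise run order and record platelet count and haematocrit.
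5. Each donor counts once. I'll check the sample size against the blinded pilot and analyse paired log ratios with a 95% confidence interval.

I'll keep all four arms and report 100 × (1 − NG/N), the inhibition with P2X1 blocked, alongside 100 × (N − NG)/C, that loss as a share of untreated volume. I'll call it the P2X1-independent, GsMTx-4-sensitive component, since naming Piezo1 needs genetic evidence.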